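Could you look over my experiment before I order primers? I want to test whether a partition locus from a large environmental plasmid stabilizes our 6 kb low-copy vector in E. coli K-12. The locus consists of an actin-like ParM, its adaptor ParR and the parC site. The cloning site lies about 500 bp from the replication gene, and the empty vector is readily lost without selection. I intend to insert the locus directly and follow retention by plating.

Direct cloning is the right plan. A nearby replication gene is a concern with type IA cassettes, whose ParB loads at parS and can spread for kilobases, silencing its neighbors. Those call for flanking lac operators, together with lacIq on the plasmid to keep them occupied. Your ParM, ParR and parC make a type II system. ParR forms a local complex at parC, so there is no long-range spreading to contain.

Clone the complete locus with its native promoter and verify the insert. Grow three independent cultures of that construct and three of the empty vector under selection. Wash out the antibiotic, sample at once, and continue by serial dilution in plain medium. A thousandfold dilution followed by full regrowth gives about ten generations.

Plate without antibiotic at 0, 20 and 40 generations, then replica plate onto selective agar. Retention is the number of resistant colonies divided by the number tested. If it stays consistently higher with the insert, you can report that the locus stabilizes this vector in your strain.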